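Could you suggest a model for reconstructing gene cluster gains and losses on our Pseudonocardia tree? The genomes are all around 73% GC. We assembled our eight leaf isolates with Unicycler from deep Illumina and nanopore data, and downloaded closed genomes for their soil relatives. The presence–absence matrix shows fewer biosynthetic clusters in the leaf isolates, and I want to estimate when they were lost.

Verify the zeros before fitting anything. At your GC, Unicycler can carry Illumina coverage gaps into its output, and a model would read the omitted clusters as evolutionary losses.

Assemble each isolate from nanopore reads alone, polishing with Illumina unless you have roughly 40× or more of R10.4. Align old and new assemblies by nucleotide sequence and rescore. Keep a zero only when the new assembly and raw long reads, mapped to a carrier, both support it. Code doubtful cells as unknown.

Hybrid completeness varies between labs and can be excellent at 30–68% GC, so check all eight.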